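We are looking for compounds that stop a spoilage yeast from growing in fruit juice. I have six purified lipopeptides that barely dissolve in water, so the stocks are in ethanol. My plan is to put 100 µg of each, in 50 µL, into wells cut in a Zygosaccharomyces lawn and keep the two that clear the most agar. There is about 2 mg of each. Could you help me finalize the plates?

Spread that material over several doses before choosing winners. A hydrophobic peptide can clear agar at a modest loading and leave no zone at ten times as much, so your single dose could eliminate the best candidate.

Test each compound at 0.05, 0.5, 5, 50 and 100 µg, always in 50 µL, with an ethanol control. Record the concentrations too. Then repeat with twofold steps around each compound's widest zone, filling in any gap between its last active dose and a blank above it. Allow room for the biggest pilot zone plus a margin.

Retest any blank heavy loading next to an active dilution of the same stock. If only the dilution works, neither spoiled stock nor insensitive yeast explains the blank.

Plot all the readings, and compare candidates by their lowest active, best and highest active doses. Do not force a rising curve through a fall.

Evidence for this behavior comes from one peptide and one bacterium, so your series must show whether it applies to yeast. Test the finalists separately in juice.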